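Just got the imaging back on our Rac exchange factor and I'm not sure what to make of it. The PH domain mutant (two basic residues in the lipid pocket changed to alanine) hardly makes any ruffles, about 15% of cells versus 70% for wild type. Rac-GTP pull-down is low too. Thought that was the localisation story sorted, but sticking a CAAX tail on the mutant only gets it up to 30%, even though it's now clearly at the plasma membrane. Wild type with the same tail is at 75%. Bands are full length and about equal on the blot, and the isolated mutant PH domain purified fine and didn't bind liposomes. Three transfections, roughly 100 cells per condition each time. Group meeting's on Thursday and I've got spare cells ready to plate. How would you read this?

I'd read this as the PH domain doing more than localising the protein. CAAX gets the mutant to the membrane but recovers only about a quarter of the deficit, and the tail doesn't harm wild type. I'd consider three explanations, in this order.

1. Lipid binding activates or orients the catalytic domain. Assuming this is a Dbl-family GEF, engaging the lipid may relieve autoinhibition or position the DH domain against Rac, which a tether wouldn't reproduce.
2. The substitutions impair exchange independently of lipid, perhaps by disturbing a DH-PH or partner contact. Clean purification of the isolated PH domain argues against gross misfolding but doesn't test this.
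3. CAAX puts it in the wrong part of the membrane. General targeting may not substitute for concentration at phosphoinositide-rich sites.

Before Thursday, I'd plate the spare cells for a Rac-GTP pull-down with empty vector, wild type, mutant and both CAAX versions, unless your existing pull-down already included those. Low Rac-GTP with mutant CAAX would confirm that recruitment doesn't restore activation. Restored Rac-GTP with few ruffles would point to misplaced activation or a lost scaffolding role. Lyse cold and process quickly, since Rac hydrolyses its GTP in the lysate.

If your domain binds PIP3, also treat wild-type CAAX cells with 100 nM wortmannin for 30 minutes. A fall in Rac-GTP while the GEF stays at the membrane would support a lipid requirement beyond recruitment, though you need treated vector controls because endogenous GEFs respond too.

The deciding experiment afterwards is a nucleotide exchange assay with purified DH-PH proteins. A defect in solution supports the second explanation, and calls for trying single substitutions. In that case, if your PH domain contacts the DH domain, comparing lipid-free ¹H-¹⁵N HSQC spectra of wild-type and mutant PH domains can help you pick one that leaves the contact surface undisturbed. A defect seen only with prenylated Rac on phosphoinositide liposomes supports the first explanation. If both assays are normal, try targeting with another PH domain of the same lipid specificity.

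For group meeting, show the three transfections as separate points and say that membrane targeting is insufficient to rescue the mutant.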